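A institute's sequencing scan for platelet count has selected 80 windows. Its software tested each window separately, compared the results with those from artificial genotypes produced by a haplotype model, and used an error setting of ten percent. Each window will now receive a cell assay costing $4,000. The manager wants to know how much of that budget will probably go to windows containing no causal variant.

The quick answer, 0.10 × 80 × $4,000 = $32,000, may understate the waste. Cost follows the actual false fraction, which depends on the artificial controls, called knockoffs.

Shared inheritance lets null windows absorb nearby causal signal in marginal tests. Controls that preserve too little correlation absorb less, win too rarely, and undercount errors. This may be why hidden Markov haplotype models can miss the target even with 50 states and common variants.

It follows that controls should be fitted to those correlations. Regress each variant sequentially on neighbors beyond its tight cluster and their completed knockoffs, adding permuted residuals to the fitted values. Create five sets jointly and score everything by ancestry-adjusted −log10(p). Count R real and K knockoff winners leading the median of the remaining scores by at least t. Reselect at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

Next, run generator and score together on hundreds of traits with planted effects, averaging the false fraction and counting empty selections as zero. If calibration holds, anticipate roughly $400 wasted per newly selected window. If reselection is impossible, budget from the original pipeline's simulated rate, or label $32,000 nominal and possibly low. No general correction factor is established.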